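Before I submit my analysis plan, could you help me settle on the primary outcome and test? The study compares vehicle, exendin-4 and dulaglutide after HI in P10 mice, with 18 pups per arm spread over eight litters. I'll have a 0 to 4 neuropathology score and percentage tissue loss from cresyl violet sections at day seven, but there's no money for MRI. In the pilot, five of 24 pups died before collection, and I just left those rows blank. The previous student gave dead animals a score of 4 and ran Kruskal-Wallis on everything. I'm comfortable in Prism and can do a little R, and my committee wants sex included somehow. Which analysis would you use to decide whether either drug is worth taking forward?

I'd make percentage tissue loss, measured blind, the primary outcome and the score secondary. Randomise within litter and sex, fit lmer(loss ~ treatment + sex + (1|litter)) in R, and use emmeans for Dunnett comparisons against vehicle. Keep treatment by sex exploratory.

Blank rows can flatter a drug that kills badly injured pups, while scoring deaths as 4 invents histology. Report deaths by arm and add a sensitivity analysis ranking deaths after dosing as worst. Kruskal-Wallis with Dunn's in Prism will do for that, though it ignores litter.

Advance a drug if it achieves a prespecified reduction (say 30% relative), its interval excludes zero, and deaths don't undermine the benefit. Expect about 14 survivors per arm, enough to detect roughly 1.2 SD, so a promising near miss deserves replication. If a drug fails or adds deaths, check blood glucose in dosed, injured pups, since hypoglycaemia could mask protection. If it's low, retest at a lower dose with glucose support.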